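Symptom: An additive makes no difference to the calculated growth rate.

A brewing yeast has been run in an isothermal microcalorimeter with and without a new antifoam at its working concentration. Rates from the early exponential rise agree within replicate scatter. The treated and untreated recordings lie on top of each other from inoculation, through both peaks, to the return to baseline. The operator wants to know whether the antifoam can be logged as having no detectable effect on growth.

Log it as having no detectable effect at this concentration in this medium. Give the usual treated-to-control ratio of growth rates, taken from the slopes of log heat flow against time, with its confidence interval.

Matching early rates can mislead when an additive alters a later phase, or changes maximal rate and nutrient affinity in compensating directions. Either would change the shape of the remaining curve. These recordings coincide through both peaks to the end, so fitting each phase against cumulative heat would only confirm the same answer.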